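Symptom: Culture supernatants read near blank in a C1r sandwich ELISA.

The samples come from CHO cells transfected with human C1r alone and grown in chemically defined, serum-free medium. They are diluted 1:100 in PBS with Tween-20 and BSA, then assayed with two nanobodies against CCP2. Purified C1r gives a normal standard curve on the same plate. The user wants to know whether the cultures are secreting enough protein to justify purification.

Keep the usual diluent and repeat the assay with less dilute supernatant. Try 1:2, 1:10 and 1:50, preparing standards in matching proportions of medium from mock-transfected cells. Include that medium as a blank, and spike a known amount of C1r into one sample to check for interference. Read the wells that fall within the curve, multiply by their dilution factors, and confirm that the corrected values agree.

A similar symptom in serum has a different likely cause. There, C1r is held with C1s and C1q in the calcium-dependent C1 complex, which probably obscures CCP2, and 5 mM EDTA is added to dissociate it. These cells were given only the C1r gene, and their medium supplies no serum proteins. Without the partners needed to build C1, there is no such complex for EDTA to open.

If the spike is recovered and the least dilute samples remain near blank, take the result as low secretion of detectable C1r. Check transfection efficiency and harvest time, and examine lysate and medium by Western blot before committing to purification.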